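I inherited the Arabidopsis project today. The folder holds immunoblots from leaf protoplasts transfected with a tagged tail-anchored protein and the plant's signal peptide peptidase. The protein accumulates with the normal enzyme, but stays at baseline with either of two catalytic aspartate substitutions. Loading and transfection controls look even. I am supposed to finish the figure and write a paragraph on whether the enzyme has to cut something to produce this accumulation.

What did those substitutions actually take away? They removed cutting, but the same aspartates might also grip an uncut partner and shield it. If so, my two mutants agree because they share one blind spot. I need an enzyme that cannot cut but still has both aspartates.

I'll make several PAL-motif substitutions and keep one that expresses and localizes normally yet leaves a known substrate intact. It goes beside vector, wild type and both old mutants in independent protoplast batches. From normalized bands I'll calculate R = (mutant − vector)/(wild type − vector), with a confidence interval. I'll also pull down the tagged protein and divide the accompanying peptidase signal by the target recovered, since target levels differ between lanes.

A PAL value near one would mean cutting is unnecessary. If the aspartate mutants also bind poorly, protective binding becomes my leading explanation. Values near zero for all inactive mutants would favor proteolysis if binding survives, and settle nothing if it doesn't.

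The precedent is a single mammalian pair, so my pulldown must show whether a plant PAL mutant still binds.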